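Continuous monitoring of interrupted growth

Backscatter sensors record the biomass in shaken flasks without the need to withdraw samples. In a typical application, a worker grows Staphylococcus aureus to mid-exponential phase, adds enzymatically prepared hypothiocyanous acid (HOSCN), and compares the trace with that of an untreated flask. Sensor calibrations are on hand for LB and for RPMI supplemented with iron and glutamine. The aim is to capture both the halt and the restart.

The delay in such traces depends on the medium, in the opposite direction to what thiol content suggests. Strain COL loses roughly 60–120 minutes to 135–250 µM HOSCN in LB and then recovers, but loses almost no time in supplemented RPMI. Choosing RPMI to preserve the oxidant can therefore leave nothing to measure.

Begin with LB at an OD540 of 0.5, titrate fresh HOSCN up to 250 µM against volume-matched controls, and record for four hours. Since the evidence comes from one strain, test others in both media with a shared batch.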